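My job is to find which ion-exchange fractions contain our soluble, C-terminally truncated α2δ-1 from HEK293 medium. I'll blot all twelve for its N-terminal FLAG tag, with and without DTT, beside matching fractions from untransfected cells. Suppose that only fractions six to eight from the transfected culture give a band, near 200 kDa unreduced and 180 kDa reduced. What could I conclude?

A band that speeds up on reduction invites a story about a departing partner chain, although mobility alone can't show that anything has left. This kind of construct makes just such a move, for unknown reasons, while remaining mostly uncleaved. Anyone scoring processing from it would greatly overestimate cleavage.

For that to hurt me, my answer would have to depend on the number of chains. I'm only asked where the protein elutes. The N-terminal tag sits on the large species whether or not δ has been cut from it, and the blank control fractions tie the signal to our construct. Cleaved or uncleaved, the same three tubes contain it.

I could conclude that the detectable α2δ-1 is in fractions six to eight. I'll run the blots as planned and pool the positive fractions.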